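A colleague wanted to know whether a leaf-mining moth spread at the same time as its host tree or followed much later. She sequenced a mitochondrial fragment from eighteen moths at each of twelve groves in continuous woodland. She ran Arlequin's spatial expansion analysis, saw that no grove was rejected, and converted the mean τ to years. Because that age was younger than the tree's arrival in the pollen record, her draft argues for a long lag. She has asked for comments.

The lag is not yet established. The fitted model has room for just one nonzero mismatch peak, and it can survive its test when there are two. Groves dominated by a younger peak would pull the mean down, concealing an earlier spread that might match the tree's.

She should draw each grove's observed distribution over its expected curve, then plot all groves together. Pooled peaks count only if they also recur within groves. With one consistent, well-fitted peak, she can compare τ's bootstrap interval, in years, with the pollen date.

With two peaks, or two clusters of τ, the mean must go. She should run 1,000 spatial coalescent simulations apiece for single and double expansions, using her sample sizes, and examine both the 95% envelopes and individual runs. Each supported mode is then divided by 2μL and multiplied by generation time, with μ per base per generation and L the fragment length.

Any lag must hold across plausible rates. A double expansion would itself remain tentative, needing haplotype maps and nuclear markers to distinguish it from old subdivision.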